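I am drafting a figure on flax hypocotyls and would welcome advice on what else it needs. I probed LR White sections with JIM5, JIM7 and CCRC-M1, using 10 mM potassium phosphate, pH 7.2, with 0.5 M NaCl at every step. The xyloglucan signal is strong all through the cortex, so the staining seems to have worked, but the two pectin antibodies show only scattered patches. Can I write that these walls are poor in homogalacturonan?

Your 0.5 M NaCl stands out. It suits CCRC-M1 but can leave JIM antibodies binding unevenly, so hold that conclusion. The evidence is anecdotal and comes from Arabidopsis, so check it in flax. Make your buffer with 100 mM NaCl (5.84 g/L) for every JIM wash and for diluting the anti-rat secondary. Stain consecutive sections in the old and new buffers under otherwise identical conditions, each with pectin-rich tissue and a no-primary slide. If specific signal returns, remake those panels in low salt. Even persistent faintness beside a bright control shows only that few epitopes are accessible.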